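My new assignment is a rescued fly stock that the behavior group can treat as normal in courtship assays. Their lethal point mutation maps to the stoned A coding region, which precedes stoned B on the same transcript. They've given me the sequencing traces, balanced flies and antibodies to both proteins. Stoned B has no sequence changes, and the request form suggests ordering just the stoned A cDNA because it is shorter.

A clean stoned B sequence tells me nothing about how much of it gets made. The upstream change could destabilize their common RNA or interfere with translation. With stoned A alone, I might get males that live but court badly. I can't assume this happens with every allele, but my default will be both reading frames intact, arranged as in the genome, behind a promoter with a record of rescuing.

I'll make the short construct as a diagnostic. At a stage before mutants die, I'll blot several independent samples each of controls, mutants and the two rescues. Each stoned B signal gets divided by its loading control and then by the control animals' ratio. If only the full construct brings a low value back toward 1, both products are affected.

Then I'll inspect every adult before picking males, look for signs of stoned B loss, and compare courtship with background-matched wild type. Whether extra protein does harm is testable too, using wild type with zero, one or two copies and matched insertion sites.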